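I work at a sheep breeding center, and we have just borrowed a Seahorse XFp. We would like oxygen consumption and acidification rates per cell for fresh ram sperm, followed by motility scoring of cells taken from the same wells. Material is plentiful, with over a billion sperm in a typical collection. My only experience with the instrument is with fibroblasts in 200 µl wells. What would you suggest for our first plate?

Most people would begin by sticking a million or so sperm to a coated well, but that restricts movement and hampers recovery. Simply omitting the coating leaves too few cells under the sensor, since it reads just 2 µl of your 200 µl.

Let them swim and raise the number instead. The working load for mouse sperm is eight million per well, which places 80,000 in the chamber. It is unverified for rams, so try four, eight and twelve million in duplicate, with two blanks.

Equilibrate for 12 minutes in medium without HEPES or bicarbonate. Set each cycle to mix for two minutes, pause for one and read for three. Oxygen will dip while the probe is down, but mixing can restore it even in a dense suspension. Choose a load with a clear signal, complete rebound and steady rates, ignoring the first two cycles.

Finally, resuspend and count each well. Divide its rates by the sperm in 2 µl, because the whole-well total gives values about 100-fold low. Score motility against an aliquot kept warm equally long.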